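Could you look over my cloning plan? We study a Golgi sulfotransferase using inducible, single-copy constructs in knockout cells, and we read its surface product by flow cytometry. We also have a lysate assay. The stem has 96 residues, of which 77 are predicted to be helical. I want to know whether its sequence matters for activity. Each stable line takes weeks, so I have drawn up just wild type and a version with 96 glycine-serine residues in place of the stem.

Add two more lines now, because a failure of your planned replacement would tell you little. A helix covers about 1.5 Å per residue and an extended chain about 3.5 Å, so your swap changes geometry along with sequence. Linkers can be too long as well as too short, and one about half as long may keep activity that yours loses.

1. Estimate a length from your structure prediction: (1.5 × helical residues ÷ 3.5) + nonhelical residues. Yours is 33 + 19 = 52. This unvalidated rule matches only maximum reach, since flexible chains coil.

2. Order linkers of about 4, 52 and 96 residues, with 52 as the leading candidate.

3. Induce them alongside wild type in the knockout background. Measure surface product, and divide lysate activity by enzyme abundance. Count cleaved forms likely to contain the whole catalytic domain, or you may inflate specific activity.

4. Stain for endoplasmic reticulum and Golgi markers. A weak construct held in the reticulum suggests a folding or trafficking fault that another length might cure.

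5. Base your answer on the best linker. If any rescues fully, the native sequence is unnecessary for activity under your conditions, however badly the others do. If none does, try lengths on either side of the best. Cross-check with single-helix deletions and a soluble stemless enzyme, which may work even when its anchored counterpart does not.

6. Assess stability with a cycloheximide chase, and assembly by co-immunoprecipitating differently tagged copies. A fully active replacement can still turn over much faster and associate poorly.

Support for the intermediate length is narrow and rests on overexpression, so it may not be your optimum. Rescue could also weaken with less enzyme. Check by lowering induction to approximately the endogenous level.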